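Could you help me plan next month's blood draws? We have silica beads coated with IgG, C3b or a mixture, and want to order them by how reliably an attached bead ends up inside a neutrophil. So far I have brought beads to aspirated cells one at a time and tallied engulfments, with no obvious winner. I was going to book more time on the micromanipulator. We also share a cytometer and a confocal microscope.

Book the cytometer instead. Aspirated neutrophils readily engulf even C3b beads, which often remain on the surface in suspension, so further tallies could preserve a false tie. Save the manipulator for mechanics.

1. Covalently attach an Atto647 oligonucleotide to the beads, then coat at matched total opsonin density. Leave some unopsonized.
2. Shake roughly ten beads per cell in serum-free medium at 37°C for 10–25 minutes. Titrate the coatings to keep uptake below its plateau, where differences vanish.
3. Move samples to ice and halve them. Add buffer to one half and complementary oligonucleotide carrying BlackBerry Quencher, at 1 µM final, to the other. Fix after ten minutes on ice.
4. Record neutrophils and free beads in separate gates. The free beads' quenched-to-unquenched ratio, r, should be near zero.
5. Calculate (Q/U − r)/(1 − r), where Q and U are background-subtracted means of all neutrophils with and without quencher.

This estimates the share of associated beads inside, provided uptake leaves dye brightness unchanged. Order the three coatings by it within each draw, and confirm bead location on the confocal. The percentage of fluorescent cells would conceal surface beads on any cell that had swallowed one.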